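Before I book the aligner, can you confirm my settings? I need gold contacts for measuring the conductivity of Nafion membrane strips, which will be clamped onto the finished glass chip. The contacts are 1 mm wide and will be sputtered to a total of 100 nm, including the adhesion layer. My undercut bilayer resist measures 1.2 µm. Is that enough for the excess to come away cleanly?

Yes, go ahead with 1.2 µm. Resist of 15–20 µm is advisable when lifting off spin-cast Nafion, whose deep wet layer can flood low walls and dry into one sheet. Your gold is sputtered, so it has no wet thickness, and the membrane never meets the resist. A twelvefold margin with an undercut is plenty. Develop, descum, sputter, soak in the bilayer's recommended remover, then rinse and dry. Inspect the edges as you normally would, because sputtering can leave some metal on sidewalls.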